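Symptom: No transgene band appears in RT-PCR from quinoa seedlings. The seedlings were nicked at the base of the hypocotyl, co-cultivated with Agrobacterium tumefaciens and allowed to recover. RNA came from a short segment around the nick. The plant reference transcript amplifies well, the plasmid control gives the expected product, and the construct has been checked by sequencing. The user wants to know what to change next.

Possible cause: The segment may not contain the expressing cells. Wounding can improve transformation without determining its location. In young ice plant given EHA105, for example, cutting the root tip helps, yet GUS appears mainly in cotyledons and is undetectable in roots. Quinoa may behave differently, so it needs its own map.

Remedy: Repeat the infection with intron-containing GUS, which bacteria cannot splice, keeping the strain, promoter, seedling age and timing the same. Stain whole seedlings and score cotyledons, hypocotyls and roots separately. From unstained seedlings carrying your construct, collect the organ that stains most reliably, then blot and freeze it immediately. Avoid extracting whole seedlings, which is likely to dilute the transcript. Set the number per pool to the target mass divided by the organ mass per seedling, within column capacity. Repeat the RT-PCR with reference, no-RT and plasmid controls.

If nothing stains, work on delivery first. If an organ stains well but your transcript is still missing from it, there is then reason to examine the construct.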